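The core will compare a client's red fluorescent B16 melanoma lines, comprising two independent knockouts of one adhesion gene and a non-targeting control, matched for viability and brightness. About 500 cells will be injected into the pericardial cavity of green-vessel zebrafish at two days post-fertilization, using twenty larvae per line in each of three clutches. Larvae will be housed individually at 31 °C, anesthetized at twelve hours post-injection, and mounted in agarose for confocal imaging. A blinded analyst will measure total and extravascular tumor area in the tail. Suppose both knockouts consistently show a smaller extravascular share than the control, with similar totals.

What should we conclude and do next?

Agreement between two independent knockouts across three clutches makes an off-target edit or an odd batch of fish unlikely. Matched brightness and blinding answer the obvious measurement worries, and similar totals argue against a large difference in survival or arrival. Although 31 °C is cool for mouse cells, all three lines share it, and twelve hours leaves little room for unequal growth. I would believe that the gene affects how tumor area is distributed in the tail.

What else could change that distribution in the time allowed? The tail is far from the pericardial cavity, so cells found there after only twelve hours most plausibly arrived in the blood, and those outside vessels then had to cross a wall. Dividing by total tail area allows for how much arrived. Slower processes, such as outgrowth or clearance over several days, have had little chance to shape the result. Reduced exit is therefore the most direct reading. Area can also reflect cell shape, so I would glance through the existing stacks for obvious rounding. Xenografts behave differently between laboratories, so I would also confirm that the control performed as it normally does in this core.

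I would report that knocking out the gene reduces early extravasation of B16 cells in this zebrafish model, measured as extravascular share, and show the results by clutch. The next step is to re-express the gene in the knockouts and test for rescue in the same twelve-hour assay.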